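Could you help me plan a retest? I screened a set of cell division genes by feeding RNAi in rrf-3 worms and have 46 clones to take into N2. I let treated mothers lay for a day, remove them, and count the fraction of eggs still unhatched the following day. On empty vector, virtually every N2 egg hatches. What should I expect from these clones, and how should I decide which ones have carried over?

Your readout is embryonic lethality, and its N2 baseline is essentially zero. Hits from RNAi-enhanced strains can change direction in wild type when a signal can either rise or fall, as dye uptake can. Your clones cannot push lethality below zero, so ordinary confirmation is right.

Run replicate plates of both strains alongside empty vector, and test for increased lethality, treating each plate as a replicate. Expect many effects to shrink or vanish through weaker knockdown and selection bias. Report clear increases as confirmed and the rest as unconfirmed in N2.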